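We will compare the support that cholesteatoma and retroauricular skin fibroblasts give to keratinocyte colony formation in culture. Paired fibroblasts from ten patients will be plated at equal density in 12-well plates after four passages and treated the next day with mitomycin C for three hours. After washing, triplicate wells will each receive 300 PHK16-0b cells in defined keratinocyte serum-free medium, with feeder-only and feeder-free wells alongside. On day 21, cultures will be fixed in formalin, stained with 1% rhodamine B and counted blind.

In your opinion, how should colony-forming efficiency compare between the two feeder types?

Cholesteatoma fibroblasts come from chronically inflamed tissue beneath a hyperproliferative epithelium. Activated fibroblasts tend to produce more keratinocyte mitogens, such as KGF and EGF-family ligands, and can retain that behaviour over several passages. Mitomycin C stops their division while allowing secretion to continue.

PHK16-0b is immortalised, so could a difference between feeders be peculiar to this line? Both feeder types receive the same cells, so any consistent difference must originate in the fibroblasts. Reversing their ranking would require the line to favour quite different signals from normal keratinocytes, yet it still depends on ordinary keratinocyte growth factors. Immortalisation is more likely to lessen its need for feeders and narrow the gap. The line is therefore a reasonable reporter for this comparison.

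Feeder-only wells will reveal any fibroblast outgrowth, and triplicates should be averaged to give ten paired comparisons. Although the size of the effect is hard to predict, I expect higher colony-forming efficiency on cholesteatoma fibroblasts than on matched skin fibroblasts.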